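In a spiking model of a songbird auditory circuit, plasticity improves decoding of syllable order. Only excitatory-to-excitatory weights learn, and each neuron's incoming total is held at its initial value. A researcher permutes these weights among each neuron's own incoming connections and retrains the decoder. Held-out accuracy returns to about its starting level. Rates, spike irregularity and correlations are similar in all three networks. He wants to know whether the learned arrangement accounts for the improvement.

Plasticity can improve decoding merely by shifting excitation/inhibition balance.

**1. When does that make shuffling misleading?**

It misleads when altered balance supplies the gain and shuffling leaves neurons under-inhibited. An untrained random network at the final balance is then needed.

**2. Does that apply here?**

No. Every neuron keeps its excitatory total and its inhibition throughout, and firing stays comparable. The initial network already has the final balance.

**3. How should he proceed?**

He should report trained minus shuffled accuracy, with intervals across seeds, as evidence that the learned arrangement helps on this task.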